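A nature video is meant to give volunteers something neutral to do while others, perhaps by gazing into a mirror, are made to feel detached from themselves. But watching alone in dim light also produces detachment, possibly through passive immersion, so the mirror seems less potent than it is.

Pharmacologists meet something similar in CLR03, the supposedly inactive partner of the inhibitor CLR01. For unknown reasons, it harms serum-starved fibroblasts at doses where CLR01 does not, lowering the control signal and making real inhibition look feeble. The mechanisms are unrelated, but each yardstick moves in the same direction as the thing it measures.

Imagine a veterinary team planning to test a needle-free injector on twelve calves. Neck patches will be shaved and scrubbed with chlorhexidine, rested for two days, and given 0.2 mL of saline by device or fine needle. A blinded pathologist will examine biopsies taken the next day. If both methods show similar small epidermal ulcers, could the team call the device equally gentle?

Both sets of patches will have been through a good deal before any injection. When a comparison group already shows the outcome, an added effect is easily lost. The prepared needle sites are this experiment's video, apparently uneventful but possibly injured already, and a rougher device could pass unnoticed against them.

In horses, shaving and antiseptic scrubbing can leave microscopic ulcers and inflammation days later, even where the skin looks healthy. Calves may differ, but two days' rest cannot be assumed to heal them, so the match would not establish gentleness. The team should also biopsy untouched skin and prepared skin that receives no injection. Ulcers in only the latter would implicate preparation. They should then pilot gentle clipping, with shaving delayed until just before biopsy, and confirm that this untested alternative leaves uninjected skin intact before judging the device.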